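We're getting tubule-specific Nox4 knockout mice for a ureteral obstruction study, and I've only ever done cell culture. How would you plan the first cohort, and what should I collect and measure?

Start with a pilot alongside an experienced surgeon, with ethical approval and analgesia arranged.

1. Compare knockouts with Cre-negative floxed littermates, aged 8 to 12 weeks and sex-matched. If Cre is inducible, induce both groups and allow two weeks' washout.
2. Practice on a few mice, then plan roughly eight to ten obstructed and four sham animals per genotype, refined by power calculation. Randomize and blind.
3. Ligate the left ureter and harvest at day 7.
4. Perfuse with saline and divide both kidneys consistently for formalin fixation, RNA and protein.
5. Measure picrosirius red, collagen I, α-SMA, KIM-1 and F4/80, with 4-HNE for oxidative damage.
6. Confirm tubular deletion by recombination PCR and in situ hybridization against the deleted region, because Nox4 antibodies are unreliable.

Serum creatinine tells you little because the other kidney compensates.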